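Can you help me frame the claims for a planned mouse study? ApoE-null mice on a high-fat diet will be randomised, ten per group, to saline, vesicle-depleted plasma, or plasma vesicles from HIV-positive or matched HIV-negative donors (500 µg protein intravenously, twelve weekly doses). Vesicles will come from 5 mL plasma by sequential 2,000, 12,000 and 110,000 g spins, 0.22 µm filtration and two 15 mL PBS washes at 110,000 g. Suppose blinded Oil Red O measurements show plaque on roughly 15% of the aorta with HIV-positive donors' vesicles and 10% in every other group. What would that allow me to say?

Ultracentrifugation carries some lipoprotein along with vesicles, so could that explain the extra plaque? It is unlikely. What survives two washes is a small weekly addition to the enormous lipoprotein load of a fat-fed ApoE-null mouse. The HIV-negative preparation shares that carryover yet matches saline. Unusually harmful donor lipoproteins should also show up in the depleted plasma, which retains most of them, so draw that control from the HIV-positive donors.

Provided the difference holds against variation between mice, you can say that plasma vesicle preparations from HIV-positive donors increased aortic plaque area by about half (five percentage points) in this model, while those from matched HIV-negative donors had no detectable effect.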